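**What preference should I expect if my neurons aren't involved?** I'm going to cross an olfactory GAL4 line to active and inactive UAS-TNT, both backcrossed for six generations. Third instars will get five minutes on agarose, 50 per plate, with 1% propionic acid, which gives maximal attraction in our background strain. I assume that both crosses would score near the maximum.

**Best answer:** Your comparison changes two things at once: whether the target is blocked, and which stock supplies the tool. When a tool has effects away from its target, such a comparison adds them to the intended one.

Here the active cross could score low with irrelevant neurons, giving you a false positive. The active TNT strain can apparently weaken attraction to 1% propionic acid with no GAL4 present. The cause is unproven, but backcrossing keeps the insertion, and inactive TNT can't mimic a leak of active protein. A saturated wild-type response is no protection.

Add each TNT line crossed to the background strain. Pilot your three controls across concentrations, including 5%, and settle on the lowest where all are robustly and similarly attracted. Then run about 20 plates of each of the four genotypes, requiring silenced larvae to score below both the driver with inactive TNT and driverless active TNT.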